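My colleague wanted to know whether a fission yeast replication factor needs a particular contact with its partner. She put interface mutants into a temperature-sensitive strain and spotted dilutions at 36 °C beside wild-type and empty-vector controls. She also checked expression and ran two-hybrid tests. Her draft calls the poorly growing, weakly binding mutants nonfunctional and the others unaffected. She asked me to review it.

The controls are sensible, but none shows that the chromosomal product has gone. Although inactive, it may still hold the partner. Wild type can displace it where an equally abundant weak binder cannot, so even "defective at 36 °C" overstates the evidence. Two-hybrid data cannot settle this, because variants without a detectable signal can still sustain growth.

"Unaffected" is also premature. If this factor assembles with itself, resident subunits could prop up a mutant that would fail alone.

I recommend shuffling the same constructs into a deletion strain and verifying by blot that the covering plasmid's product is lost. She should then repeat the spotting in both strains at 36 °C, ideally including a partly defective mutant with normal binding, which should score alike in each. If only weak binders recover, she can restore the temperature-sensitive protein to see whether growth drops again. Defects that survive its removal can be assigned to the mutants.

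Reports on these effects are mixed, so she needs this check for her own factor. Meanwhile, the draft should say "complements poorly in the temperature-sensitive background, possibly through competition."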